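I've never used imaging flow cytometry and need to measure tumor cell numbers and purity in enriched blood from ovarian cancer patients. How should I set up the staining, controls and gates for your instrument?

Start with DAPI, EpCAM plus pan-cytokeratin in PE, and CD45 plus CD66b in APC to exclude white cells. This assumes an ImageStream-type instrument with 405, 488 and 642 nm lasers, so confirm the configuration before ordering. If your tumors are weakly epithelial, add folate receptor alpha.

Fc block, surface stain for 25 minutes, fix in 2% formaldehyde for 15 minutes, then permeabilize and stain for cytokeratin and DNA. Resuspend in about 50 µL in low-binding tubes, keeping washes few to limit losses.

Bring unstained cells, single-color compensation controls and a control lacking the PE antibodies. Also enrich healthy blood with and without about 200 OVCAR-3 cells to measure recovery and false positives. Practice on these first.

Acquire at 40x and low speed, avoiding saturated pixels. Collect compensation controls with brightfield and side scatter off. Save every DAPI-positive event, then gate focused, PE-positive, APC-negative cells and confirm each image shows a nucleus within an intact cell. Review clusters separately, since a singlet gate discards them.

Purity is confirmed tumor cells divided by all nucleated events. If you enrich by size sorting and leukocyte depletion, many marker-negative events may be bare nuclei, which escape the beads, so check for missing cytoplasm in brightfield and state whether you included them. Titrated concanavalin A can mark them in an unfixed aliquot. Report counts per mL of original blood, corrected for the fraction actually acquired. Book about an hour per sample so you can run nearly all of it, and expect low counts, including zeros.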